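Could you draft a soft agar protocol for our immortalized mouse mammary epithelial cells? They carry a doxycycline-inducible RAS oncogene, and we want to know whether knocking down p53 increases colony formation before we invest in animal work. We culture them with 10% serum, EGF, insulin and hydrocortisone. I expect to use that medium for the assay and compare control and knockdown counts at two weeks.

Add a second feeding schedule, with EGF, insulin and hydrocortisone withheld for the first three days. In human mammary epithelial cells engineered with ER-HRAS V12, supplying these throughout gives many colonies despite intact p53, so knockdown adds little. The delay separates the lines there, though it has not been shown to be better head to head. Your species and induction system differ, so check it before relying on it.

1. Prepare one batch each of control and knockdown cells, and confirm knockdown by Western blot. Wash off the growth medium so that supplements do not carry over.
2. Assign each batch to both schedules, in triplicate on the same day. Separate runs would mix up the schedule with cell batch and knockdown strength.
3. Pour 2 ml bases of 1% agar. Top each with 20,000 cells in 2 ml of 0.4% low-gelling agarose in DMEM with 10% fetal calf serum. In the delayed wells, omit the three supplements from both layers but retain the serum. Include them in the continuous wells.
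4. Overlay with 1 ml of DMEM containing your established doxycycline dose, with supplements only in the continuous wells.
5. After three days, give every well a fresh overlay with doxycycline and all three supplements. The human cell recipe uses 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone. Three days is a working duration and may not be the optimum.
6. Change the medium again after one week, replenish doxycycline as your system requires, and count at two weeks.
7. Compare knockdown with control within each schedule. If neither shows a gap, examine p53 function, knockdown, RAS induction and viability.

Report a gap confined to the delayed wells as p53 limiting colony formation after transient supplement withdrawal. Continuous feeding remains fine if it already separates your lines. Make the decision about animal work with both sets of counts in hand.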